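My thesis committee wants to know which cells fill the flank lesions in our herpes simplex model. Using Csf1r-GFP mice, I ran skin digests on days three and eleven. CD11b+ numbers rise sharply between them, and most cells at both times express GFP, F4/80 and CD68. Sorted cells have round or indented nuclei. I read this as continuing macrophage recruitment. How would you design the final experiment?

Add Ly6G and Ly6C to the panel, and split the infiltrate with them before naming it. Infected skin can contain Ly6G+ cells, probably not of monocyte origin, that match every feature you list. Although neutrophils classically come first, these cells can overtake monocytes after about a week, so your two harvests could contain quite different populations.

1. Choose clone 1A8 for Ly6G. The Gr-1 antibody RB6-8C5 also recognizes Ly6C.
2. Harvest on several days, such as three, five, eight and eleven.
3. Gate CD11b+ singlets, since doublets can mimic mixed phenotypes. Exclude cells bearing CD19, CD90 or NK1.1.
4. Draw Ly6C+Ly6G− and Ly6C+Ly6G+ gates. Within each, read GFP, F4/80 and CD68 against fluorescence-minus-one controls.
5. Calculate 100% minus the Ly6G+ percentage for each day. This is only a ceiling on conventional monocytes/macrophages, because dendritic cells and eosinophils may remain.
6. Examine uncertain populations in separate CX3CR1-GFP mice. Absent reporter expression argues against a monocyte origin. Surface CD115 is a poor substitute, as it can be undetectable in inflamed skin digests.
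7. If you go on to test function, assay the subsets separately. Recount both after clodronate or MAFIA ablation, either of which can remove most local CD11b+ cells, and include anti-Ly6G and isotype groups.

Use "predominantly monocytes/macrophages" only for days when most cells both carry your markers and lack Ly6G. Describe atypical Ly6G+ cells by phenotype, since this panel cannot establish that they are classical neutrophils, suppressor cells or a new lineage.

Evidence for the full phenotype is limited to one viral skin model, so its frequency and timing may differ in your lesions. The time course will tell you. If Ly6G+ cells stay rare, your original reading holds.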